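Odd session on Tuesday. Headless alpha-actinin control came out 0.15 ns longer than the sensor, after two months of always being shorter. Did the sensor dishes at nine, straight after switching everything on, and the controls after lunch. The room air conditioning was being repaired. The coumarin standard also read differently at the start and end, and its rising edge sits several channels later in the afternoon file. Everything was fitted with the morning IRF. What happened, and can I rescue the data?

Almost certainly the instrument timing drifted with warm-up and room temperature. Fitting later-arriving decays with the morning IRF makes the afternoon controls look too long-lived. You can probably rescue the data.

- Refit the afternoon coumarin with the IRF shift free. If it returns to its usual lifetime with flat residuals, a shift explains it.
- Refit each dish with its own shift, estimated from the pooled decay and then fixed for pixel fitting, since the morning files probably drifted too.
- If residuals stay poor, reconstruct an afternoon IRF from the coumarin, or tail-fit everything from the same delay after each peak.

If the standards still disagree, repeat the comparison. Room temperature could also have changed the real lifetimes in unheated dishes. Next time, warm up for an hour, interleave sensors and controls, and record IRFs throughout.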